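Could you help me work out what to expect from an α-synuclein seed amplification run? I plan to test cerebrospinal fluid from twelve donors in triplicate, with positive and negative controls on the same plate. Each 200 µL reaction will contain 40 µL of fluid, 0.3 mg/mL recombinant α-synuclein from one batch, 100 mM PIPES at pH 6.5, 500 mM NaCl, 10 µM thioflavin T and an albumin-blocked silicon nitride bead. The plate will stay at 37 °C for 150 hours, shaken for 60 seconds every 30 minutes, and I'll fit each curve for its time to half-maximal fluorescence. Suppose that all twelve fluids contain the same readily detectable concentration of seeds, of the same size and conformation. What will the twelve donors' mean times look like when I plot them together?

If this run misled you despite good controls, the likeliest route would be reading a slow donor as having fewer seeds. Your controls show that the substrate amplifies and doesn't readily aggregate alone, but they can't show what each donor's fluid does to the reaction.

That fluid makes up 20% of each well. Its lipoproteins and other proteins interact with α-synuclein and its aggregates, slowing amplification, and their concentrations differ between people. Excess substrate offers limited protection, because inhibitors can act on the scarce seeds and growing fibrils. A fivefold dilution is unlikely to remove the effect. As a rough illustration, a 25% lower amplification rate turns 60 hours into 80. Bead and well differences also add scatter, but that will show within triplicates.

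I would therefore expect the twelve means to spread out despite identical seeds, plausibly by tens of hours, with replicates generally agreeing better than donors do. A strongly inhibitory fluid might not plateau by 150 hours, making its fitted half-time unreliable. Before treating time as a measure of seed concentration, spike equal amounts of seed into several individual seed-negative fluids to measure the spread, and check whether further dilution brings your donors closer together.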